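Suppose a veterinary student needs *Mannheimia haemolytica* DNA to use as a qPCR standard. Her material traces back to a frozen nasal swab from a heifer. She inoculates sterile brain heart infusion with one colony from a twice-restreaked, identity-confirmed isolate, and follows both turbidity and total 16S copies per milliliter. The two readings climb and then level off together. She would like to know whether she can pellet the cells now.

When would that plateau mislead us? It would if a whole swab had gone into the broth, because abundant species set the total while a minority member, such as *Histophilus somni*, can keep rising for hours. We would then time the harvest from species-specific curves in known-positive samples.

But she started from one purified colony. Every cell contributing to the turbidity and the 16S signal is her target, so the total curve already is the species curve. She should pellet now, extract the DNA and quantify it as usual.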